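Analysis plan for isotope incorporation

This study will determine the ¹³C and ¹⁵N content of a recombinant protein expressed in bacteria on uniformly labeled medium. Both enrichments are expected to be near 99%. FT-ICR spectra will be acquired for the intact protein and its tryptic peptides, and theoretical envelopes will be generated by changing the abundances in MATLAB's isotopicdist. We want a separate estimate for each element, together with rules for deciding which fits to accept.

The critical detail is that isotopicdist will be run with abundances edited to almost 100%. It appears sound at natural abundance, but near full labeling its peak positions can be wrong by upwards of 5 ppm for peptides and 15 ppm for proteins. That exceeds the error of a well-calibrated FT-ICR, for reasons that remain unresolved.

Such errors undermine the estimates because more ¹³C with less ¹⁵N gives nearly the same envelope shape. Only slight centroid shifts separate the candidates. A 5 ppm window lets many pairs fit alike and can favor an incorrect one, while 2 ppm still leaves them poorly constrained. The analysis will therefore run in this order.

1. For each formula, we will obtain a reference mass by adding 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen to the unlabeled monoisotopic mass. The lightest peak simulated at 100% enrichment will be compared with it.
2. Centroids simulated at the expected enrichment will be compared with those from the direct calculator js-emass.
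3. A discrepancy of about 1 ppm or more in either comparison will trigger a change to js-emass, which must then pass the first test itself. If both agree well within 1 ppm, we will retain isotopicdist and trace any mismatch to the measurement or sample.
4. Spectra will be calibrated to 1 ppm. We will evaluate a grid of both enrichments spaced at 0.1 percentage point, pair peaks within 1 ppm, and minimize the root-mean-square intensity error.
5. Large, intense peptides will take priority. Solutions on the grid edge will be set aside, because weak peptides can converge there.

This procedure works with js-emass for uniformly labeled ubiquitin from E. coli, so we will check that our protein also gives a sharp minimum. We will report one pair if it does, and a range if uneven labeling leaves no single good fit.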